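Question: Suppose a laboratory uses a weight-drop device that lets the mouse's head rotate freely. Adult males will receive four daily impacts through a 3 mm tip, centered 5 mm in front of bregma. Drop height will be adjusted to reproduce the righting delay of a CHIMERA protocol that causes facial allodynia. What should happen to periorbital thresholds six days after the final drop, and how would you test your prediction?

Model answer: The two procedures are equated by a global sign of severity. Such a sign can stay constant across delivery sites while the response of one sensory pathway changes greatly. Righting here measures lost consciousness, so it may lead the laboratory to overpredict facial sensitivity, and then to blame weight drop for its absence.

I would suspect near-sham thresholds. With CHIMERA, allodynia follows impacts over bregma but is not detectable after identical impacts about 5 mm forward, although both delay righting similarly. That evidence is slim and its mechanism unknown, so another device needs its own test.

I would compare sham, bregma and forward groups, using one drop height, landmark-fixed heads and an inked tip. The difference between sites, with its confidence interval, should show whether placement matters on this device too.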